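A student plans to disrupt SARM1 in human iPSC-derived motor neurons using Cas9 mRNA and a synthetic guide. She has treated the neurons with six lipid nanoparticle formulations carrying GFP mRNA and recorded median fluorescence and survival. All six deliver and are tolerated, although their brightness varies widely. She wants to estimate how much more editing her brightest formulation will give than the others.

Question 1. What can she predict about relative editing from these measurements?

She can predict neither the size nor the direction of the difference. GFP needs only one short transcript to arrive. Editing needs a long transcript and a small guide together, and formulations may handle those differently. Even a severalfold lead in brightness can become a deficit, although there is little evidence on how frequently it does.

Question 2. Would fitting a saturation curve make the prediction usable?

It would not. Saturation narrows gaps while preserving their order, so it cannot identify a dim formulation that edits better. Nor should she assume that dimmer means better.

Question 3. Which experiment should decide?

She should package Cas9 mRNA and one chemically modified SARM1 guide, 1:1 by mass, in all six. Each goes into at least three wells at 125 ng total RNA per 20,000 cells in 100 µL, and three more at a lower dose. After about two weeks, she should sequence SARM1 and take ratios of mean indel fractions within each dose, weighing them against survival.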